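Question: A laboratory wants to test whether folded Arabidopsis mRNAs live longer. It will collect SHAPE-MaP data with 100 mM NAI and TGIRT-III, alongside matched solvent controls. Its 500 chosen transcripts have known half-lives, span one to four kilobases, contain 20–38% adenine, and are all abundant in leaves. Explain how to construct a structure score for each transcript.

Model answer: Background errors from copying and sequencing might seem the main threat, but the matched controls allow them to be subtracted. The harder problem is that each score averages a different blend of bases. An average over unequally detected components partly measures their proportions, and so correlates with anything that those proportions influence.

If adenine is under-detected, adenine-rich transcripts will seem too folded. Any link between composition and half-life could then create or conceal a link with structure.

With NAI and TGIRT-III, adenine should provisionally be expected to gain the fewest mutations, even though other SHAPE protocols detect it well. Its low signal alone is no evidence of pairing. Because no general size is established for the deficit, the laboratory should measure it, dividing adenine's mean treated-minus-control increase by that of the other bases and checking accessible, unpaired rRNA positions. It should then average increases across each transcript, using positions with at least 1,000 reads in both libraries, once with all bases and once without adenine. A relationship with half-life is credible only if it holds for the second score.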